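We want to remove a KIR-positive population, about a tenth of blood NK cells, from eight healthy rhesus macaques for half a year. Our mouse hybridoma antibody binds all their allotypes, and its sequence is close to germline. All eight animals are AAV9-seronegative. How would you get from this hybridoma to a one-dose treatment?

I would try a straightforward chimera in a few animals. Join the mouse variable regions, as they are, to rhesus IgG1-LS and include three miR-142 target sites. Spread 3 × 10^12 genome copies/kg of AAV9 over six muscle sites. Skip grafting, which can weaken binding, and immunosuppression, which perturbs NK cells. The case for both leans on highly mutated HIV antibodies, whereas this format can keep working beyond six months. Durability in healthy animals remains unconfirmed, so follow cell counts, serum antibody, and anti-drug antibodies together.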